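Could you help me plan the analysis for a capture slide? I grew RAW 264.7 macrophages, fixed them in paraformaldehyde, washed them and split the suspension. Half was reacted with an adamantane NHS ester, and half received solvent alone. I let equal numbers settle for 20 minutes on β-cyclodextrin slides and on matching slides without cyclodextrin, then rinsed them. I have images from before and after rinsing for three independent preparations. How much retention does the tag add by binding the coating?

A hasty result would credit binding with adhesion caused by activation, if the cells had been tagged while alive. Growing RAW 264.7 cells with an adamantane sugar such as Ac4ManNAda raises CD11b, F-actin and adhesion without any cyclodextrin, which calls for tag-only and sugar-only controls. Your cells were fixed before they met adamantane, so they cannot mount that response. The ordinary tagged versus untagged comparison is right.

1. Count cells in matching fields, and divide the number after rinsing by the number before. This corrects for uneven loading.
2. Average the fields to obtain one retained fraction per condition per preparation.
3. On the cyclodextrin slides, subtract the untagged fraction from the tagged fraction.
4. Do the same on the plain slides, where any difference reflects nonspecific sticking of the chemically modified surface.
5. Subtract the plain-slide difference from the cyclodextrin-slide difference.

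Report that final value for each preparation, along with the mean and spread. It estimates the retention gained through the tag's interaction with the coating. You need no additional cultures or activation markers.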